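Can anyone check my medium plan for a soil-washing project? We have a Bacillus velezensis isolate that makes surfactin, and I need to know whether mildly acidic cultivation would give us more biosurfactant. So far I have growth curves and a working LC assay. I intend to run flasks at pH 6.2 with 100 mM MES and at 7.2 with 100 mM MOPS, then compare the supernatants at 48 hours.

Pairing each pH with its nearest buffer is customary, but it changes two things at once. In B. subtilis, 100 mM MES can remove most of the surfactin yield, so your acidic flasks could lose for the wrong reason. Put both sets in 100 mM MOPS, without blending in MES, and tolerate and log the extra drift. Whether B. velezensis shares this sensitivity is uncertain; testing each buffer at pH 6.5 is a useful first check. Keep sampling twice daily through at least 72 hours, since most surfactin may appear after your planned harvest.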